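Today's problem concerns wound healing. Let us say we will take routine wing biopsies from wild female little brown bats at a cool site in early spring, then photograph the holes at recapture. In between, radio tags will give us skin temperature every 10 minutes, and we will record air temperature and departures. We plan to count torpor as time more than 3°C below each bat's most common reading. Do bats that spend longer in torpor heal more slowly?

Before you fit that regression, ask where the horizontal axis comes from. At a cool site, some wild females of this species have cold skin for days, or right until they leave in the evening. Their most common reading can be a cold one, which lowers the cutoff and turns cold hours into normal hours. Your coldest bat could land at the low-torpor end of the graph, hiding or even reversing a relationship with healing.

So draw every trace with air temperature and departures. Add the mode, the pre-departure reading and the 80th percentile. Accept only an anchor on the warm plateau, above about 32°C, and count two or more consecutive readings over 3°C beneath it. Even the percentile sinks when less than about a fifth of the record is warm. Where anchors disagree, show how the hours change.

No warm anchor? Check the tag, discard faulty readings, and try any warm spells first. Flag bats without any. Then fit healing against torpor with and without those bats, and also against daily minimum skin temperature, which needs no cutoff.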